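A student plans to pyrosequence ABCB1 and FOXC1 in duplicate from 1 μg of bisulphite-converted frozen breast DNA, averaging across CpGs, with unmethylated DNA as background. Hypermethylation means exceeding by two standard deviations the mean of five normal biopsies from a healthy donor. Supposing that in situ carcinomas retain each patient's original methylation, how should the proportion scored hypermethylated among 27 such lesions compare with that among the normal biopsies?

I first need to know what the cutoff measures. All five normal biopsies come from one donor, so their standard deviation captures assay noise and variation within one person. The 27 lesions, presumably from different patients, also carry differences due to age, genotype and tissue composition, even if the tumours have changed nothing.

Could those differences be too small to matter? They would need to be well below the spread among the five biopsies. Duplicates and averaging across CpGs probably shrink that spread to a percentage point or two, while people could easily differ by several. As a rough illustration, if patients vary two to three times as widely around the same mean, about 16 to 25% exceed the cutoff. A donor with low methylation would raise that considerably, and a high one would lower it. Unmethylated DNA only establishes background, so it cannot reveal this.

I also notice that the normals are judged against their own statistics. Among five values, none can lie more than 4/√5, or 1.79, sample standard deviations above the mean. Their score is therefore guaranteed to be zero.

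So I expect a higher proportion among the lesions, plausibly several of the 27 or more for each gene, against none of the five normals, without any tumour-acquired methylation. The exact excess depends on where this donor falls in the population. To identify real hypermethylation, the student should compare each lesion with that patient's normal tissue, or set the cutoff using many independent, age-matched donors.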